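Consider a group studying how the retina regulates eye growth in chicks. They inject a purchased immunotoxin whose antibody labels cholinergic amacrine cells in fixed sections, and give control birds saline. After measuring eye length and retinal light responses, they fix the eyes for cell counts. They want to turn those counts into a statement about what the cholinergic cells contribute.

Estimate loss separately for classes throughout the retinal depth, making sure to include horizontal cells. The reason follows from how counts arise.

Let class i have control density Cᵢ, and let treatment kill a fraction kᵢ. At matched age and eccentricity, with comparable retinal area, treated density is Tᵢ = Cᵢ(1 − kᵢ). Hence kᵢ = 1 − Tᵢ/Cᵢ.

Each kᵢ depends on uptake and vulnerability in life, neither of which fixed-tissue staining measures. Nor does one class's equation constrain another's. Horizontal cell loss can therefore equal target loss even when ganglion cells mostly persist and photoreceptors appear healthy. Pooling gives ΣCᵢkᵢ/ΣCᵢ, in which a sparse class barely registers.

You thus need vertical sections, ChAT for the target, and a broad marker such as calretinin or calbindin, scored by position and shape for each bird. The concern rests on limited ferret evidence, so establish chick labeling in controls and measure the losses directly. Because Tᵢ includes only cells still expressing the marker, verify surprises with another. If any other kᵢ is substantial, the phenotype can be assigned only to the treatment.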